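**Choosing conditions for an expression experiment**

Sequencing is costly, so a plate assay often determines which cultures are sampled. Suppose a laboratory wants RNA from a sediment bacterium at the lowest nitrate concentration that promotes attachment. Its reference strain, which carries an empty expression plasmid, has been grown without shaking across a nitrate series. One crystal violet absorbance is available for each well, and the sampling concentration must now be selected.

These totals may place the threshold too high. Nitrate can act chiefly at the base of the well, whereas a plasmid can swell the band at the meniscus. If the base contributes fraction f of untreated stain and alone changes k-fold, the total changes by 1 + f(k − 1). With f at 0.1, a doubling appears as a 10% rise.

Repeat the series beside the plasmid-free parent, because this plasmid's influence cannot be assumed. Image the stained base and band separately before solubilizing them, and choose the lowest concentration that reproducibly increases staining at the base.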